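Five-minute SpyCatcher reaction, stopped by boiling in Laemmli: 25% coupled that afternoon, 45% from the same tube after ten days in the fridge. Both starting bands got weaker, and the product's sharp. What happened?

Most likely it kept coupling in the fridge. Boiling in SDS may not stop SpyCatcher for good, possibly because some of it refolds. Loss of both partners with a sharp product fits real conjugation, and the bond is irreversible, so 25% is the better number.

To confirm, boil the partners separately in Laemmli, cool and combine them, then compare a portion run immediately with one refrigerated for ten days. If your buffer lacked reductant, also reboil the old sample with 100 mM fresh DTT to exclude a disulfide.

Next time, have the gel ready and load straight after boiling. If samples must wait, try a 20-fold excess of free SpyTag peptide in the stop buffer to occupy the remaining SpyCatcher, then freeze aliquots at -80 °C and reheat just before loading. Neither precaution is proven, so first check that stored and fresh aliquots agree and the separately boiled mixture stays clean.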